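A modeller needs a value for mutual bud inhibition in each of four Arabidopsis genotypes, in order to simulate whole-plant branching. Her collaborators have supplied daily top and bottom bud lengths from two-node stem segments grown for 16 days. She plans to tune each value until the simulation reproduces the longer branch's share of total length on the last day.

Each branch's length is approximately its growth rate multiplied by its growing time. With similar rates, the longer branch's share becomes max(T₁, T₂)/(T₁ + T₂), where T is time spent growing. This contains no information about overlap. Equal durations give 0.5 whether the buds grew together or one was suppressed until the other stopped. Fitting that share could therefore assign weak inhibition to a strongly competing genotype.

To recover overlap, plot each segment's top against bottom length through successive days. Diagonal paths support weak inhibition. If paths follow an axis and then turn toward the diagonal, fit the time courses, allowing the leader to stop.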